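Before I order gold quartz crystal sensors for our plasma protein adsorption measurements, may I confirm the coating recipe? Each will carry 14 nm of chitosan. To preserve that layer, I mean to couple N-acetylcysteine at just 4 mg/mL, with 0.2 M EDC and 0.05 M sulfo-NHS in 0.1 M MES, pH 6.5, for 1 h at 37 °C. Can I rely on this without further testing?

Yes. On that film, your recipe causes no thinning beyond buffer alone and leaves no sulfur bound to gold. Expect modest loading, around 0.4 atomic percent sulfur.

Don't raise the concentration just to improve that figure. Stronger baths thin the layer, and their sulfur surge likely reflects lost chitosan, so your proteins would meet a damaged surface. Any increase calls for ellipsometry against a buffer-only sensor, because thinning begins before sulfur surges, plus XPS for extra gold or a 162 eV peak. For these adsorption runs, coat at 4 mg/mL as planned.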